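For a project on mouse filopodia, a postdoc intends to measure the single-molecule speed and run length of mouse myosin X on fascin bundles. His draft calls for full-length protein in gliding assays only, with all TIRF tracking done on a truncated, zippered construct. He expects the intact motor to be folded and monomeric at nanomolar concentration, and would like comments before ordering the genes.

The draft gives up on full-length tracking too early. The same expectation can be raised against human myosin X, which autoinhibits and whose isolated coiled-coil has a Kd around 0.6 µM. Nevertheless, the freshly diluted human protein moves processively without cargo, activating lipid or an engineered dimer. That result isn't established for the mouse protein, but the human conditions are the place to start.

He should fuse monomeric mWasabi to the N-terminus of the intact motor, co-express it with calmodulin using baculovirus, and aim for a 10 µM stock. Right before filling the chamber, he should dilute it to 7 nM with 0.5 µM calmodulin present. Imaging should be at 30 °C and pH 7.0, with 50 mM KCl and 1 mM ATP.

A pilot session will show whether the mouse motor gives usable runs. As a guide, the human one travels about 2 µm on bundles. If the mouse protein is active in gliding but yields no runs, the zipper becomes a sensible next move. I recommend ordering the full-length gene first and using it for both assays.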